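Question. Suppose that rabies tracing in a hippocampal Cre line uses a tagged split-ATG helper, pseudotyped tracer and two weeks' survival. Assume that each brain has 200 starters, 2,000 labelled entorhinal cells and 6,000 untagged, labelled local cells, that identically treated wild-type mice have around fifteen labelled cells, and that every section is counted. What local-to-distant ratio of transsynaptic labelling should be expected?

Model answer. The count depends on a genetic switch staying off, and such switches commonly leave some activity that a sensitive readout can expose. Cre-dependent helpers probably leak enough TVA receptor to admit tracer into nearby cells that never stain for the tag. With one starter and a few dozen local cells, these false inputs can double the ratio.

To distort a result, however, the remainder must be an appreciable part of the signal. Here identical treatment without Cre gives about fifteen cells against 6,000, or a quarter of one percent. Even several times that background would barely move the answer, and the entorhinal count is unaffected.

The ordinary calculation is therefore sound. Exclude the starters, divide 6,000 by 2,000, and expect about three labelled local inputs for each entorhinal one.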